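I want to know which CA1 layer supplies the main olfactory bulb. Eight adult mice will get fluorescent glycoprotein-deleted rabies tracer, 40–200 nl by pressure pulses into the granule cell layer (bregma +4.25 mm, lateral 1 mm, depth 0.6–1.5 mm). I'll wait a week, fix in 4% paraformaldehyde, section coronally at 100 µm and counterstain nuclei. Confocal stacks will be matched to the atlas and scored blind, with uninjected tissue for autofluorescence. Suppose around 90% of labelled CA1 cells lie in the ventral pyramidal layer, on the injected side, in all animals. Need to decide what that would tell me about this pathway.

Glycoprotein-deleted rabies enters axon terminals and labels their parent cells, but cannot cross synapses without a supply of glycoprotein. Labelled CA1 neurons therefore had axons within reach of the injection. If the conclusion were wrong despite blind scoring and clean autofluorescence controls, the likeliest fault would be the site of uptake, which neither control examines.

One possibility is spill into the accessory olfactory bulb. That structure lies at the dorsal rear of the bulb, roughly 0.7 to 1 mm behind this injection. A volume of 40 to 200 nl corresponds to a sphere of about 0.2 to 0.35 mm radius, or roughly 0.35 to 0.6 mm if confined to extracellular space, and large virions diffuse poorly. Marginal contact is conceivable with the largest injections. To explain the result, however, spill would have to supply most of the CA1 label in all eight mice, including those given small volumes. The accessory bulb's prominent inputs come from the amygdala and the bed nucleus of the stria terminalis, so slight contact is unlikely to do that.

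Spread into the anterior olfactory nucleus would matter more, because it receives substantial ventral CA1 input. It lies farther back and mostly deeper, however, so these small, rostral, shallow injections are unlikely to reach it consistently. The injection tracks in the sections already being cut can confirm the placement.

The result would support a direct, ipsilateral projection to the main olfactory bulb arising chiefly from the pyramidal layer of ventral CA1, most likely from pyramidal neurons. That layer contains most CA1 cell bodies, so 90% identifies the main source without showing that its cells are disproportionately likely to project. The tracing would not establish which bulb cells receive the input or how strong it is, but it would answer the layer question as planned.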